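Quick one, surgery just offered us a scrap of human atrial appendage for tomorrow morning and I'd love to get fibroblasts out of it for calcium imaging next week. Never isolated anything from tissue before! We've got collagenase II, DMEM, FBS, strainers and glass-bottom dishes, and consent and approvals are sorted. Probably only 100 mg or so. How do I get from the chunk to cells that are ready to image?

Digest it, since explants usually take two to three weeks. Collect it in cold DMEM and start promptly, handling it as unscreened human tissue. Rinse, trim off fat and mince to 1 mm pieces.

Shake at 37 °C in 3 mL serum-free DMEM with 1 to 2 mg/mL collagenase II for 45 to 60 minutes, triturating every 15. Add medium with 10 to 20% FBS, strain at 70 to 100 µm, and spin at 300 g for five minutes.

Plate onto two to four FBS-coated, dried glass centers, using antibiotics if available. Sparse cardiac fibroblasts can become myofibroblast-like with weaker calcium responses, so seed 10,000 cells per 10 µL drop, using fewer dishes if necessary. Keep humidified and top up after one to two hours. Aim above roughly 300 attached cells/mm². That's a mouse guideline, so compare responses in dense and sparse fields.

Wash gently next day and feed every two days. Expect imageable, spindly cells in roughly five to eight days.

Plate the undigested scraps on plastic, barely covered with medium, as your backup.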